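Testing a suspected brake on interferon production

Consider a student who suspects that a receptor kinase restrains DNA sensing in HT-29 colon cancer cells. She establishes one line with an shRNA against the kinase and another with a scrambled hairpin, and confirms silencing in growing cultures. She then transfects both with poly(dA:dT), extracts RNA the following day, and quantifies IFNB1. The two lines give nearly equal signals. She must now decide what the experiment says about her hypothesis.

Her comparison is informative only if the lines still differed in the kinase while they were responding. Validation in resting cultures does not guarantee this. Within a day, stimulation can return a silenced mRNA some or all of the way to normal, even though its abundance in scrambled cells never changes. Further replicates would then only compare two similar populations more precisely.

The essential step is therefore to quantify the target in the very RNA used for the response. Four groups are required: each line with mock transfection and each with DNA. For every sample, ΔCq is the Cq of the gene of interest minus that of a reference. The proportion of target left is calculated within each treatment:

R = 2^−(ΔCq_knockdown − ΔCq_control)

A gap of three cycles between the lines corresponds to one eighth remaining, whereas no gap means no knockdown. Next, a two-way analysis of ΔCq tests the interaction between hairpin and treatment, for both the kinase and IFNB1. Graphing everything relative to mock-treated scrambled cells shows whether the knockdown rose or the control fell.

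When stimulation brings R close to 1, equal IFNB1 signals settle nothing. The student should turn to a tool independent of RNA interference, such as gene knockout or brief treatment with a selective inhibitor. Overexpression supplies the converse test, since more of a suppressor should weaken induction. Time courses and dose series, read for both mRNA and protein, may also reveal a window with lasting depletion and a detectable, unsaturated response. Any claim about STING further requires cGAMP or STING-deficient cells, as poly(dA:dT) can engage RIG-I too.

Should the protein remain low throughout, she must look instead to saturation, bypass, redundancy or a mistaken hypothesis. Rebound itself is only sparsely documented, at the transcript level. Its mechanism and its effects on protein and phenotype are unsettled, so it should be tested for in each system.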